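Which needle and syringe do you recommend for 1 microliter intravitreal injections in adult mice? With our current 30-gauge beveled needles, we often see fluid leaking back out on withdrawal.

I'd use a 33 or 34 gauge beveled needle, about 10 mm long, on a 2.5 or 5 microliter Hamilton syringe. A 10 microliter WPI NanoFil with a 34 or 35 gauge needle is also good, particularly with a pump. The smaller track seals much better than a 30 gauge hole.

Dilate the pupil, apply topical anesthetic, and enter about 0.5 to 1 mm behind the limbus, angled roughly 45 degrees toward the back of the eye to miss the lens. With the whole bevel inside, inject over 10 to 30 seconds, wait 30 to 60 seconds for pressure to settle, and withdraw slowly. Relax your grip before injecting, because holding the eye proptosed pushes fluid out. Finish with antibiotic ointment, and replace needles as soon as they dimple the sclera.

If leakage persists, deliver the same dose in 0.5 microliters, since the vitreous holds only about 5. Pulled glass micropipettes on a microinjector leave the smallest hole and suit precious material, while 33 gauge is better for suspensions that clog.

A few practice injections with dilute fluorescein will make any remaining reflux obvious under blue light.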